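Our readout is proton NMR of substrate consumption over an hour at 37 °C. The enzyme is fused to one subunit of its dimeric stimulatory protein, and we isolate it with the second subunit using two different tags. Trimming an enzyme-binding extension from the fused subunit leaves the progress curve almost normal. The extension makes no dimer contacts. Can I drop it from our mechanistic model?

Keep it until you have checked that the trimmed complex survives the experiment. Binding to the enzyme can stabilize the entire assembly, so trimming may release the unfused subunit. The resulting wild-type homodimers could sustain catalysis, and substrate peaks would not reveal the change. Incubate each construct for an hour in NMR buffer at 37 °C, then run size exclusion with multiangle light scattering at that temperature. A normal curve supports dispensability only if the mutant remains one correctly sized species. Free dimers or double-mass assemblies leave the question open.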